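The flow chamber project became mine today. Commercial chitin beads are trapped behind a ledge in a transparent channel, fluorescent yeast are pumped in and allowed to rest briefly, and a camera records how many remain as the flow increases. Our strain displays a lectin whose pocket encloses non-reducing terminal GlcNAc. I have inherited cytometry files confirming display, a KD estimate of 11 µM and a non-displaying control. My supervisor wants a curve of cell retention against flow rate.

What will actually hold a cell against the current? A single bond this weak will not last, so several lectins must find ligands within one small contact patch. Chitin has just one suitable end per chain, and many may be buried. With stock beads, I could lose everything at the lowest pump setting and wrongly blame the lectin.

I will therefore nick the chains by partial digestion with mixed endo- and exochitinases before loading the channel. I need a digestion time course, from which I will pick the shortest treatment giving specific retention with intact beads. Crumbling beads would also alter the flow. Thorough rinsing comes next, since liberated sugars would occupy the lectin.

Untreated beads get their own channel, and both strains go over both materials under identical flow. I expect substantial retention only where displaying cells meet digested beads, and free GlcNAc should reduce it.

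I am extrapolating from limited evidence in tube assays, so those controls must decide. Each curve will be labeled with its bead treatment.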